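An immunoassay user would naturally assume that a test calibrated with active protein measures active protein. For ANGPTL3, the standard consists mainly of three-chain assemblies, while serum appears to carry mainly inactive single chains. Ordinary assays detect both and overstate the active pool. A method can behave perfectly on a standard while counting extra things in real samples.

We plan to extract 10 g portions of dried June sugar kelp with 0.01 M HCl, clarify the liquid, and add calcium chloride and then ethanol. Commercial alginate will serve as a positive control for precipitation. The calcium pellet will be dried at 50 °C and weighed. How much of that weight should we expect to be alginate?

Here too, an unselective response is checked only against a clean standard, which cannot reveal what else responds. Commercial alginate corresponds to the assembled protein, and the extract's other precipitable matter to the single chains. Weighing will make the extraction seem more productive than it is.

Expect alginate to be a minority. This acid releases fucoidan but little alginate, and the pellet can contain more fucose than mannuronic acid. Weight may overstate yield severalfold, possibly tenfold or more, though the evidence is too limited for a correction factor. Calcium can also miss alginate, so both precipitates need analysis.

1. Wash, dry and weigh both.
2. Hydrolyse portions beside a known alginate in 72% sulfuric acid at 30 °C, then 4% at 121 °C, for one hour each.
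3. Measure mannuronic acid, guluronic acid, fucose and glucose, and name each fraction accordingly.
4. Calculate percentage yield as 100 × precipitate mass × recovery-corrected uronic acid fraction × 0.907 ÷ dry kelp mass.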